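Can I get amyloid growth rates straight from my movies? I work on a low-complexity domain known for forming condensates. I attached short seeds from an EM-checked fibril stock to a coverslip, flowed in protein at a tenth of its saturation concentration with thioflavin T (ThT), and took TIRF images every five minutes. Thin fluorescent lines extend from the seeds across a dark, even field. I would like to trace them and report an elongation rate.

A hasty rate would be wrong mainly through counting crossed filaments as one, or mistaking a tip that lifts out of the illuminated layer for one that has stopped. Exclude those, and tracing is the right approach.

You may have heard that ThT images are unreliable for such proteins. That concern applies to condensates, which can glow when fresh, probably because their viscosity restricts the dye's rotation, and can look unchanged while amyloid forms. Timing then requires a bulk fluorescence half-time, backed by electron microscopy. At a tenth of the saturation concentration, with a dark field around the seeds, you have no dense phase to supply that glow.

Correct the movies for stage drift, calibrate the pixel size, and draw a kymograph along each isolated filament. For each growing end, fit tip position against time and take the slope as its elongation rate. Record pauses separately, and state whether your average includes them. Report the distribution across independent preparations, together with the protein concentration and temperature.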